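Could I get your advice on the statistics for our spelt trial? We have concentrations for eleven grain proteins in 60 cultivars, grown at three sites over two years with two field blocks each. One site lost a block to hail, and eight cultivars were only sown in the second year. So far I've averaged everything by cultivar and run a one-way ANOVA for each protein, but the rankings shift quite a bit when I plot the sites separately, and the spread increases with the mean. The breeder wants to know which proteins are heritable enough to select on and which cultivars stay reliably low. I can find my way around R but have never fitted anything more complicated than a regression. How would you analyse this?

Fit a mixed model for each protein using the unaveraged, log-transformed plot values. Logs deal with the growing spread, and the model accommodates the lost block and late cultivars while estimating the cultivar by environment interaction behind your shifting rankings.

Define env as the six site-year combinations, then use lme4:

`lmer(log(conc) ~ env + (1|env:block) + (1|cultivar) + (1|cultivar:env), data = d)`

- For heritability, take the variances from `VarCorr()` and calculate H² = Vg/(Vg + Vge/6 + Ve/12), using the cultivar, interaction and residual components. This is slightly optimistic with your gaps, so use Cullis heritability for publication. Values above roughly 0.6 are promising for selection.
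- For rankings, use the cultivar predictions (BLUPs) from `ranef()` with their intervals. These pull poorly tested cultivars towards the mean, but still flag the eight as provisional.
- For reliability, plot each cultivar's deviation from each environment's mean, and shortlist those in the lowest quarter in, say, five of six environments.

Check the residual plots. A singular fit usually just means one variance is estimated at zero. If the breeder wants site-specific recommendations, split the interaction into cultivar by site, cultivar by year and their three-way term, although two years says little about seasons.

Finally, correlate the BLUPs across proteins, so the breeder can see whether selecting against one might raise another.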